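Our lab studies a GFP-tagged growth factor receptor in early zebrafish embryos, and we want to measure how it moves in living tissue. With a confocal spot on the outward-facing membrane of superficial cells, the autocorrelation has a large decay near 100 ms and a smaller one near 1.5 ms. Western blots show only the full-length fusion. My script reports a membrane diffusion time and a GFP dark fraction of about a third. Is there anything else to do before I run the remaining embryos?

Yes, check whether that dark fraction is partly moving receptor. Your spot collects light from beneath the membrane too, and full-length fusion on intracellular membranes would pass your blot while decaying at about this speed.

Record the same locations with the pinhole diameter doubled. A photophysical lifetime should scarcely respond, in which case your script is reasonable. A transit time will get longer, in which case switch to:

G(τ) = (1/N) × photophysics × (surface + interior) + offset

- The surface term is (1 − f)/(1 + τ/τslow).
- The interior term is f/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))], with s fixed to the calibrated axial-to-lateral ratio.
- The photophysics term is 1 − T + T·exp(−τ/τT), with τT starting at 5–10 µs and staying far shorter than τfast.

Obtain each coefficient from the lateral focal radius using D = w₀²/(4τD). Omitting a real interior term overstates both blinking and surface abundance.

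This interpretation comes from adrenergic receptors in cultured cells, so verify it in embryos. Focusing further into the cell should increase f and leave both coefficients alone.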